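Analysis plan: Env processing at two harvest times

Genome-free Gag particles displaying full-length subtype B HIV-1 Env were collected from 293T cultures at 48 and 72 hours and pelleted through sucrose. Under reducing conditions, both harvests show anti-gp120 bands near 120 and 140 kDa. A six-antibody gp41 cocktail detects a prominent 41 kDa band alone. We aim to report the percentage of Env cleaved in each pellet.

Reporting complete cleavage would count probable gp160 as gp120. Precursor can migrate at 140 kDa and elude cocktails that readily detect free gp41.

After confirming its epitope, we will probe with the membrane-proximal external region antibody 2F5 (2 µg/ml), alongside Env-free particles and comparably loaded gp160. Even faint specific staining of only the upper doublet band supports precursor, and blanks count only if control gp160 stains. Because evidence across strains is thin, PNGase F and lectin blots will provide cross-checks. If precursor is supported, we will approximate cleavage as 100 × lower/(lower + upper), using unsaturated, background-corrected anti-gp120 signals.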